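Can consistent replicates all be wrong? Mosquitoes fed blood containing heat-treated plasma lack the rise in transcripts from their bacterial partner Wolbachia that follows unheated meals. Heat disables some blood components, and feeding more mosquitoes cannot restore them. Replication never exposes a loss that every sample shares.

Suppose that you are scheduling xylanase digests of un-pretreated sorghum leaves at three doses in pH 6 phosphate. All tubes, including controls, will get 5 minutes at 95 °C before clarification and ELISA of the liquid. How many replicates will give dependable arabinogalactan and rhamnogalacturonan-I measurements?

Every tube shares one heat exposure, so anything easily damaged will be depleted throughout. The digest corresponds to the meal, and these glycans to its sensitive components: extra tubes would only sharpen an underestimate. Heat-stopping un-pretreated grass can eliminate much of both signals, probably through precipitation of protein-bound glycans. Fix the handling first.

1. Pilot triplicate digests and no-enzyme controls, ending them with 5 minutes on ice.
2. Heat one additional set of controls.
3. Centrifuge everything (4,000 × g, 15 minutes, 4 °C), filter, snap-freeze and store at −80 °C.
4. Set final replication from the unheated samples' scatter.
5. Permit heating only where the two control sets agree within that scatter.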